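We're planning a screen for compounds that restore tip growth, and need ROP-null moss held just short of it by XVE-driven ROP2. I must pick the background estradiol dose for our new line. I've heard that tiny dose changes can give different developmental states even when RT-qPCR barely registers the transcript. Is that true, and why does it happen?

Yes. Rescue advances in stages below 1 nM, sometimes with one doubling, because each process needs its own total amount of ROP. The likeliest reason RT-qPCR misses the lowest steps is that each adds too little transcript to resolve.

Tenfold dilutions could jump your window. Inspect cells at 0, 0.02, 0.2, 0.4 and 0.9 nM, plus 1 µM, which some lines need for full output. Should that add expression or rescue, explore 1 nM to 1 µM. Try smaller increments where tips first appear, and screen just beneath that dose.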